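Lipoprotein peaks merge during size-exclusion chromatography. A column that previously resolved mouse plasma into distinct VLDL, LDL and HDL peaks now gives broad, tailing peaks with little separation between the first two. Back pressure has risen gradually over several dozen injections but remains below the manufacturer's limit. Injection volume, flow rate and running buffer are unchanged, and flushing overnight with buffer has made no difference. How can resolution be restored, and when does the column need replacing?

The column inlet is probably fouled with lipid and protein, which buffer alone will not remove. For a Superose-type column, proceed as follows, checking the manual first because silica columns cannot tolerate alkali.

1. Replace the inline and top filters, and inspect the bed. If there is a gap, lower the adapter to close it.
2. Wash with one column volume of 0.5 M NaOH at reduced flow, about 0.2 mL/min for a 10/300 column. Follow immediately with water, then at least two volumes of buffer, until pH and baseline recover.
3. If fouling persists, wash slowly with 30% isopropanol to remove lipid, with water before and after. Watch the pressure. Stubborn protein may need the manufacturer's pepsin treatment.
4. Inject 100 µL of 1% acetone and compare plate count and asymmetry with the specification, then run reference plasma. If peaks remain broad, check fittings for dead volume.

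Replace or repack the column if the bed has persistent cracks or channels, or if two cleaning cycles fail to restore separation, even at acceptable pressure.

To prevent recurrence, spin plasma at 10,000 g for ten minutes, avoid transferring fibrin, and clean every 10 to 20 injections.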